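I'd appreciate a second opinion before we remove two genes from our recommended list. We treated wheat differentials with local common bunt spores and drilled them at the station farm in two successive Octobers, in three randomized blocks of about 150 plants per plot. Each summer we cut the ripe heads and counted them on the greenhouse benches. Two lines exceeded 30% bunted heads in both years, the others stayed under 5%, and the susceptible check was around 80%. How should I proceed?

Remove both genes and keep the others, applying the usual 10% cutoff to 100 × bunted heads / total heads. That cutoff becomes misleading when inoculated seedlings undergo long, constant cold and then grow indoors, which can make useful resistance appear to fail. Your plants grew in the field from autumn sowing to ripeness and came inside only for counting. Both failures were clear and repeated, and your susceptible check shows enough disease to trust the passes. Report the two genes as overcome by the local inoculum you tested.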